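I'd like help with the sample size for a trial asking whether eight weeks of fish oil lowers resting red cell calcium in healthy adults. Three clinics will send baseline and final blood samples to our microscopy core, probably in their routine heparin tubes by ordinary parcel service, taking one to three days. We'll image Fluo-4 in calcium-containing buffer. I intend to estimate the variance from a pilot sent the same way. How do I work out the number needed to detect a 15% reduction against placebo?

Change the shipping before you run the pilot. Use citrate-phosphate-dextrose-adenine (CPDA) at 4°C, and image within 72 hours.

Healthy red cells kept in heparin or EDTA at room temperature give an elevated resting Fluo-4 signal within three days. With your uneven delivery times, both the variance and the apparent treatment response could partly reflect storage. The extra brightness may come from calcium or from altered dye loading or retention, and the balance isn't settled.

1. Have the clinics fill 9 mL CPDA tubes completely and send whole blood at 4 ± 1°C. Record draw times and measure as soon as each parcel arrives.
2. Follow the signal over time once the cells enter calcium-containing buffer, as they often overload briefly after CPDA. If it overshoots, try a fixed reading time on the plateau, although that fix hasn't been proven.
3. Confirm the handling locally, because labs don't all get the same result. Store several volunteers' blood in CPDA and heparin, each at 4°C and 22°C, for three days with intermittent shaking. Then draw fresh heparin blood from those people and process everything identically in one session.
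4. Accept a condition only if hemolysis is close to fresh and the signal difference, with its scatter, is well under 15%. Should cold CPDA miss that standard, take one that meets it. If nothing does, shorten transit or image at the clinics.
5. Run the pilot with the accepted handling, sampling each person twice, eight weeks apart. Include temperature loggers, since this advice rests on simulated journeys.
6. For each person, calculate the natural log of final over baseline median intensity. Call the standard deviation of those values s.
7. For 80% power at a two-sided 5% level, use approximately n = 16s²/d² per arm, where d = |ln 0.85|, or about 0.16.

Round up, allow for dropouts, and recruit that number using the same handling as the pilot.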